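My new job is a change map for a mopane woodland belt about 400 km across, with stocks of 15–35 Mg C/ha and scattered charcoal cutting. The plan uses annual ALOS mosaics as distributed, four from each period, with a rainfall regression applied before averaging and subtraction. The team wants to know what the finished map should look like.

Saturation is the obvious worry, but it sets in around 50–75 Mg C/ha, well above these stocks.

What bothers me more is applying a physical correction to a finished patchwork. Neighbouring patches were observed under different conditions, and if their values have since been altered, a model of those conditions may miss much of the mismatch.

Our belt spans several satellite paths. I therefore expect cut patches on a background of long bands, with false gain typically where the later pass was wetter and false loss where the earlier one was. I cannot say which will dominate, but a dark band could be blamed on charcoal makers.

Mosaic striping can bear little relation to wetness, probably in part because the provider has adjusted it already, so I should let the change maps identify bad acquisitions. I will make all 16 early–late maps and divide them by acquisition interval. In sliding 240 by 90 km windows, I will flag segments with statistics beyond the 10th–90th percentiles, masking ground flagged in over half its windows. Each year's weight will be its count of unmasked pairs. The bands should then fade, and the cutting should remain.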